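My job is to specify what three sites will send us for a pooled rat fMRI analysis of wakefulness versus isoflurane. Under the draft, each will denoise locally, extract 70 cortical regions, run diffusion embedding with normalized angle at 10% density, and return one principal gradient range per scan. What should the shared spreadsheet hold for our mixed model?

Every number will have gone through the same severe reduction before I see it. Pooling averages out noise, but it can't restore information that every contributor has removed.

Here that means seven links per region and a kernel that narrows their contrasts. Three sites could agree on a weak effect simply because they share a script. In macaques, these defaults can miss contraction that cosine or 50–90% density finds, probably for that reason. The evidence is thin, and in rats it's only my suspicion.

So the spreadsheet needs planned variation in kernel and density. I'll request cosine at 10%, declared primary, plus normalized angle at 10%, 50% and 90%. Alpha seems unimportant and stays at 0.5. Sites will flag disconnected graphs, and any flag raises that variant's density everywhere. I'll model each setting separately and report every standardized effect.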